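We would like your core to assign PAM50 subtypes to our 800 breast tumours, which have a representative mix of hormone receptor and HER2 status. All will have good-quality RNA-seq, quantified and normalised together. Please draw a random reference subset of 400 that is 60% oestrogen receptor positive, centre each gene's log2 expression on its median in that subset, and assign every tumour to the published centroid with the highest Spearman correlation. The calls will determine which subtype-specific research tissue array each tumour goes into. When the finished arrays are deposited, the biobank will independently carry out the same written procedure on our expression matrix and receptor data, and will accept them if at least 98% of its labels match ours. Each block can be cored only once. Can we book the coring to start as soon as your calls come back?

Your acceptance rule allows 16 disagreements among 800 tumours, so what could differ between our run and the biobank's? We will use the same matrix and receptor data, which removes sequencing and normalisation as sources of disagreement. The published centroids are fixed, and Spearman correlation gives the same answer from the same inputs. The receptor balance of the reference matters a great deal in PAM50, but you have specified that too.

You have not specified which 400 tumours form the reference. Following your instructions faithfully, the biobank will draw its own random subset and obtain slightly different medians. With samples this large and overlapping, I would expect differences of around a twentieth of a standard deviation per gene. That will hardly trouble a clearly basal-like tumour. However, luminal A and luminal B lie along a continuum, divided largely by proliferation genes whose medians will tend to shift together. A representative cohort has many tumours near that boundary and others, and your rule assigns each a label however narrowly it wins.

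If just one tumour in ten is close enough to be vulnerable, and a quarter of those switch, you have 20 mismatches and fail. Those figures are illustrative, and I cannot give the true rate without the matrix, but disagreement of a few percent is plausible. Two correct analyses could therefore get your arrays rejected after the blocks had been used up.

Fortunately, the randomness can be removed at almost no cost. We can draw the subset once and put its 400 identifiers into the written procedure, which is safer than a seed that may behave differently in other software. Borderline tumours will remain biologically ambiguous, but I would then expect essentially identical labels.

So please don't book on the return of our calls alone. Have the biobank agree to the fixed reference list, and ask it to run its comparison before any tissue is cut. Once it confirms the match, the coring can start.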